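When does a more thorough treatment give a worse measurement? Barium chloride is injected into mouse muscle to provoke repair, but it also kills the stem cells responsible. A generous volume covers more tissue while leaving fewer stem cells and delaying their division, so activation appears sluggish.

Pyridine is used to recover heme from the surface of yeast, to learn how much the cells have reduced. At high concentration it exaggerates the answer, probably by releasing reducing compounds from injured cells. The errors run in opposite directions, yet both point to a procedure harming its subject.

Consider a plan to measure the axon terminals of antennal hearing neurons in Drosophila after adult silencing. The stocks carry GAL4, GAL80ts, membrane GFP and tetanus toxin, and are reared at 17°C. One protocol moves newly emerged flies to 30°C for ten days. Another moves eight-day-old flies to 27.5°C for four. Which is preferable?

The protocols differ in how heavily they burden the structure being measured. As that burden grows, incidental damage can supply more of the apparent effect. Induction here corresponds to injection volume or solvent strength, and the axons to the stem cells or yeast. Degenerating terminals would probably occupy less space, exaggerating their dependence on transmission. Yeast can be spun out before more solvent is added, but these neurons make the toxin internally, so its production must be limited.

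In fly olfactory neurons, tetanus toxin injures axons, and older flies and cooler induction reduce the injury. Hearing neurons may behave similarly, although this needs testing. Begin with the second protocol, holding adults at 17°C until the shift. In a pilot, score beading, fragmentation and loss blind against inactive-toxin controls, and confirm that sound-evoked chemical transmission is blocked, remembering that the toxin spares electrical synapses. If axons look damaged, age the flies further, lower the temperature or shorten induction, and recheck the block.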